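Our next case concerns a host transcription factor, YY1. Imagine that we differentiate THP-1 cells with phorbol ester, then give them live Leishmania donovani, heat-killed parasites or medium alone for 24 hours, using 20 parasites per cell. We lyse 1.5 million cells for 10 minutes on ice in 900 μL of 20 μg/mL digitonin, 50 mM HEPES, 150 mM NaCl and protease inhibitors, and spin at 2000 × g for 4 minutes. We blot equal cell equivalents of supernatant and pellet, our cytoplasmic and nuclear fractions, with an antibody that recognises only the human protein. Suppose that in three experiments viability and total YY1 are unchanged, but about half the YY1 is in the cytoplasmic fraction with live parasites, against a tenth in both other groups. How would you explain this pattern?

I picture a YY1 molecule spending 24 hours in an infected cell, then ten minutes in cold, dilute digitonin. The cholesterol-rich plasma membrane opens, while the cholesterol-poor nuclear envelope should stay intact. If YY1 is cytosolic, it diffuses out. If it is on chromatin, it mostly stays bound at this salt concentration and pellets with the nucleus. Cold and dilution largely halt active transport during the wait.

Could nuclear YY1 reach the supernatant anyway? Both controls put that background at about a tenth at most, even in cells that have eaten dead parasites. Live infection would have to release roughly another 40% of the total through damaged nuclei, which is unlikely with gentle lysis and unchanged viability. Lamin and a soluble nuclear marker would check this. Parasite protein cannot supply the signal, given the antibody, and unchanged total YY1 argues against substantial degradation.

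My reading is that live Leishmania causes host YY1 to redistribute from nucleus to cytoplasm, through something that phagocytosis of dead parasites does not provide. Increased export, reduced import or cytoplasmic retention could each explain it, perhaps following weaker chromatin binding. Immunofluorescence would confirm the location in intact cells, while any benefit to the parasite needs a separate test.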